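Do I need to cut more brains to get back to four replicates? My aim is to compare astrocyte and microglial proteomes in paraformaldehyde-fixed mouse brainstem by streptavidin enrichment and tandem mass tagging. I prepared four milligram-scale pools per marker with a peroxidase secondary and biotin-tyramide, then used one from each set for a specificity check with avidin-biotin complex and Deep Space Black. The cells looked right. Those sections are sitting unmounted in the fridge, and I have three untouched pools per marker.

You still have four, because the sections in the fridge can go into the run. It seems as though avidin should have used up their biotin, but the tag is covalently attached to the tissue, and near-boiling detergent probably strips the avidin away. Leaving them out would add about 15% to your standard errors.

The extraction matters most. Keeping all eight pools separate, sonicate in 50 mM triethylammonium bicarbonate containing 4% SDS and 1% deoxycholate, then incubate for 60 minutes at 99 °C. Spin out debris, take equal protein amounts, reduce and alkylate. Halve the SDS concentration before adding beads, then wash, digest and give every pool a random channel. Note which two were stained.

Afterward, make sure those two group with their unstained partners by PCA and heatmap clustering, and have comparable totals before normalization. Reserve a staining covariate or exclusion for a consistent departure beyond normal replicate variation.

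This practice rests on limited evidence. If you switch chromogen, mount permanently, lyse more gently or scale far down, compare stained and unstained material first.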